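Ammonium acetate evaporates cleanly in a mass spectrometer, which makes it a favourite buffer for watching proteins. When enzymes must assemble iron-sulfur clusters in it, however, they slow down, possibly because acetate ties up iron or occupies a substrate site. Ammonium formate is also volatile and interferes less. A medium chosen for convenience has chemistry of its own, and a close relative may do its job with less disturbance.

Exercise

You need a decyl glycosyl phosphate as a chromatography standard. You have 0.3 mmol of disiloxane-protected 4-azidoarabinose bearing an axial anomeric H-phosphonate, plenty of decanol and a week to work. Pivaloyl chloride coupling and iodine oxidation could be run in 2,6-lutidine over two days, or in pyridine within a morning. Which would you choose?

Solution

The routes differ in the liquid surrounding every reacting molecule. Anything so concentrated gets countless chances to interfere, so compare side reactions before comparing speed.

Pyridine, like acetate, is the customary choice. Acetate slows its reaction, however, while pyridine can consume the substrate. It displaces the activated anomeric phosphorus group to give an N-glycosyl pyridinium salt, potentially wasting much of your sugar. Waiting longer will not recover it.

Choose lutidine, whose two methyl groups impede attack at carbon while leaving it basic. Use 3–7 mL, dry, with five equivalents of decanol and 4.5 of pivaloyl chloride. Check aliquots by ³¹P NMR and stop when coupling is complete, at around 22 hours. Keep pyridine out of the oxidation too, using 1.5 equivalents of iodine in 3 mL of 50:1 lutidine/water for an hour at 0 °C. The advantage over pyridine is unquantified, but expect about 40%, or 0.12 mmol.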